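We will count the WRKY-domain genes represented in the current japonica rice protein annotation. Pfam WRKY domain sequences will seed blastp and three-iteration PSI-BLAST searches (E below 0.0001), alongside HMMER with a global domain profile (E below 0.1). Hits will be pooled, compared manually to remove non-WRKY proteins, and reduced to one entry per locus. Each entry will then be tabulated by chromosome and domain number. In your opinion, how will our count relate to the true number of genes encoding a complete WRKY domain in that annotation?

The notable detail is that rice has divergent WRKY domains, including WRKYGKK and WRKYGEK variants and C2HC zinc fingers, which raises the question of whether the searches could miss real members. For that to happen, a complete domain would have to escape blastp, iterated PSI-BLAST and the profile HMM together. The domain is about 60 residues long, with strong conservation around both the heptapeptide and the zinc ligands, so these variants should still score comfortably within the thresholds. The HMMER cutoff is permissive, and the global profile suits a search for complete domains. Manual review is unlikely to discard proteins with both signatures, while reduction to one entry per locus prevents isoforms from inflating the total.

Genes absent from the annotation, or modelled with truncated domains, fall outside the quantity you have defined.

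I expect your count to equal the true number in that annotation or come within a gene or two of it, probably at roughly 100 loci. The method is sound as proposed.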